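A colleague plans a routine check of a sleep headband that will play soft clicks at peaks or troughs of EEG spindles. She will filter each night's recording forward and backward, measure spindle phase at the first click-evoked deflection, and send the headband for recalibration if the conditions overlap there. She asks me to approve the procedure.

Taking overlap at face value could condemn a working headband. With loud sounds and waking alpha, zero-phase means go from correctly opposite at onset to almost matching 60 ms later, while causal means stay nearly opposite. Soft clicks during spindles might escape this, which is worth checking.

She should calculate condition separation at onset and at the deflection, both her way and causally, from raw segments that stop at each moment. Both later results belong in the report, identified by method and given equal standing. I will approve the procedure once recalibration depends solely on onset phase.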